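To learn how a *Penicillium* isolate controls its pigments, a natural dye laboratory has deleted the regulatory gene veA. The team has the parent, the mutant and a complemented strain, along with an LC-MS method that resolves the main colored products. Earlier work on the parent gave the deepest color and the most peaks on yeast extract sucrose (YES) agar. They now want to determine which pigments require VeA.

The usual approach is to compare strains on the most productive medium, but that medium may let production proceed without the regulator.

To see why, approximate the parent's peak area as R + B, where R is production requiring VeA and B is production independent of it. Deletion leaves B, so the mutant-to-parent ratio is B/(R + B). Both terms can vary with medium. Where B dominates, peaks can be large while the ratio approaches one. A revealing medium therefore needs a measurable parent peak and a small B, and profiling the parent alone cannot identify it.

*Aspergillus niger* illustrates this: asperrubrol, atromentin and JBIR86 require the regulator LaeA on Czapek yeast autolysate (CYA) agar but not on YES. Whether VeA behaves similarly in this isolate is unknown.

The team should therefore pilot parent and mutant on YES, CYA and a minimal medium, matching incubation and extraction. They should calculate each pigment's ratio wherever the parent makes it, and choose the medium that exposes differences while keeping reasonable coverage. Complementation then checks the hits, which are reported medium by medium.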